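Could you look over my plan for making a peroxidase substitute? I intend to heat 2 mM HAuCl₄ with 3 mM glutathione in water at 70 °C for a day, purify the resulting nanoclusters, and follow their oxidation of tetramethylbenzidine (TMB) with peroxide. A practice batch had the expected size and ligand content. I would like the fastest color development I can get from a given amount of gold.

Add NaOH before heating, about seven equivalents per gold, and confirm a pH near 10. Your current mixture sits around pH 2, and growing the clusters in base should make them roughly 30 times more active. Size and ligand content barely change, so your checks would miss the difference. Keep the TMB reaction itself near pH 3, because neutral conditions slow it. The supporting evidence is limited, so compare the new material with your practice batch at equal gold concentration, using initial slopes at 652 nm after subtracting a cluster-free blank.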